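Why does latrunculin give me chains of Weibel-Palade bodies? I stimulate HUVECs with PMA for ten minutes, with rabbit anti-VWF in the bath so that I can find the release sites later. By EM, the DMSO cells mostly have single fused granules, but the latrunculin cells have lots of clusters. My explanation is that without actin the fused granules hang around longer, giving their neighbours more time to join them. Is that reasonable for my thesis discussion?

Longer life is not enough to explain it. With cytochalasin E alone, fused granules can stay open for over five minutes while neighbouring sites remain separate. Cumulative fusion climbs sharply, from around a tenth of events to around half, when actin disruption is combined with anti-VWF in the bath. Latrunculin may well do the same, and your DMSO control cannot reveal this because antibody alone has little effect.

Run DMSO and latrunculin both with and without bath antibody. Fix, leave the cells unpermeabilised, and detect external VWF with antibody and 10 nm gold. Follow each fused granule through serial sections and record whether it clearly touches another. The antibody-free pair tells you what latrunculin itself does. The interaction is (latrunculin minus DMSO with antibody) minus (latrunculin minus DMSO without it).

If the chains need antibody, write that obstructed release promotes cumulative fusion. The likely reason is that retained VWF stalls clathrin-mediated retrieval, leaving fusion machinery in place. Present that as a model, since nobody has directly shown the machinery accumulating.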